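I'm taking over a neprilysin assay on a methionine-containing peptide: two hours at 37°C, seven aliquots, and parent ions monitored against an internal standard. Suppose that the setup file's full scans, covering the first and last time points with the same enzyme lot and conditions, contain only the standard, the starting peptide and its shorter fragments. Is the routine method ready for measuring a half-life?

I'd be equating one signal with everything left uncut. Selective measurements miss whatever variants fall outside their reach, the way a short PCR target misses papillomavirus integrations that break the viral genome somewhere else. With methionine present, my candidate is oxidized peptide, still full length but 16 Da heavier. If it built up, I'd count it as digested and get too short a half-life.

It has to be there to mislead me, though. Full scans would reveal it, and these contain no such species even at the end. They also come from the reaction with our own enzyme lot, so I'm not extrapolating from a buffer blank.

On that basis there's nothing to add to the parent signal. I'll run the method unchanged, normalize to time zero and fit the decay.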